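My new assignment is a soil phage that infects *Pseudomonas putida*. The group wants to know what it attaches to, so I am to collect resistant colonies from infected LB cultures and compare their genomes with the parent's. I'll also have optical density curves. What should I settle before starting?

I need killing strong enough to select. On *P. aeruginosa* PAO1, some LUZ24-like phages kill too poorly in LB, yet clear cultures in acetate minimal medium and select mutants missing the Psl receptor. The cause is uncertain and results vary between labs, so in *P. putida* this is only something to check for. I'll follow OD600 for a day in both media, with and without phage. If infected LB cultures clear while controls grow, I'll keep LB. If that happens only in minimal medium, I'll select there.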